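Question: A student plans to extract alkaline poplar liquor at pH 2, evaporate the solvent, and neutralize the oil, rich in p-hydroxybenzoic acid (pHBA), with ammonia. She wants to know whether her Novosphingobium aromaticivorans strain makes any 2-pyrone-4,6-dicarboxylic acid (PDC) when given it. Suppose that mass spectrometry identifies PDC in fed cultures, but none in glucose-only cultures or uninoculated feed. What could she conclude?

Model answer: A crude acid mixture is being neutralized for use as food. Each acid present brings a cation with it, and enough cations will hinder cells. This oil can need about four ammonium ions per pHBA, probably owing to co-extracted acids, and can convert poorly. Someone seeking a high yield would extract near pH 5.5, back-extract into water and check that ratio.

Her question, however, is only whether any product forms. Inhibition may well occur, and would make a negative result ambiguous, but it cannot put PDC into a culture that makes none. The uninoculated control shows that cells are required, and the glucose control shows that the extract is required.

She could conclude that the strain makes PDC when given this extract. The planned workup is sufficient for that claim, and she can use it unchanged.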